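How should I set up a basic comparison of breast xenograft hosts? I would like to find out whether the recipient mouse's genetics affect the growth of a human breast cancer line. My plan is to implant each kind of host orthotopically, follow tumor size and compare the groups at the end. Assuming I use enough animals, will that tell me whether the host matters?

It will tell you about the host's effect in the mammary fat pad. For the broader question, you also need subcutaneous flank groups.

MDA-MB-231 shows why. Its growth varies among Rag1-null strains in the flank, yet those strains are not detectably different in the fat pad. Simply moving everything to the flank is no solution, because the growth reduction from losing stromal integrin α11 is detectable only in the fat pad. Either location can leave a real host effect unseen, and more animals at one tell you nothing about the other.

Assign separate mice of each host type to the flank or the fourth fat pad, which doubles your groups. Keep sex, implantation procedure and analgesia alike, so that a site comparison is not also a comparison of males with females or surgery with no surgery. Verify placement at necropsy and use excised weights, since calipers can misjudge fat pad tumors.

Then test the host-by-site interaction itself, rather than comparing two P values. Give the host ratio and confidence interval for each location, and word any null as "no difference detected at this site."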